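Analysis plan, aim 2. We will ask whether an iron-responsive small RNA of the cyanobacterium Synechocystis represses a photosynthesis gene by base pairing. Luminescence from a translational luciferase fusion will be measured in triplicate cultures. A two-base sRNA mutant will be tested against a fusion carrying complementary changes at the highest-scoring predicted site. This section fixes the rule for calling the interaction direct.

Failed rescue alone will not count against pairing. For one overexpressed E. coli OxyS mutant, nusG reporters switch specificity only when two matching sites are both compensated. Our pair may differ, but if rescue fails and the mutant accumulates, we will search nearby, including upstream of the ribosome-binding site, for another match to the mutated segment. We will compensate the sites separately and jointly, normalizing each fusion to its own empty-vector control. We will call pairing direct if any altered fusion responds only to mutant sRNA while the original responds only to wild-type.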